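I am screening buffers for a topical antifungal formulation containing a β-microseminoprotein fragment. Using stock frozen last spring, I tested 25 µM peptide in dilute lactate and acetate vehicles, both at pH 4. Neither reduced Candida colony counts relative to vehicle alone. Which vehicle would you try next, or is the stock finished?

Test for calcium masking before changing either. Stored fragments can lose activity even in acid, probably by binding trace calcium, and EDTA can restore it.

In each vehicle, compare peptide premixed with 25 µM EDTA against EDTA alone, alongside your original pair and known active peptide with EDTA. Plate replicates after four hours at 37°C. Recoverable killing is 100 × (1 − premix colonies / EDTA-only colonies).

Abandon the stock only if it repeatedly fails, including at 50 µM EDTA, while matched controls behave. If your formulation must exclude chelators, judge it without EDTA.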